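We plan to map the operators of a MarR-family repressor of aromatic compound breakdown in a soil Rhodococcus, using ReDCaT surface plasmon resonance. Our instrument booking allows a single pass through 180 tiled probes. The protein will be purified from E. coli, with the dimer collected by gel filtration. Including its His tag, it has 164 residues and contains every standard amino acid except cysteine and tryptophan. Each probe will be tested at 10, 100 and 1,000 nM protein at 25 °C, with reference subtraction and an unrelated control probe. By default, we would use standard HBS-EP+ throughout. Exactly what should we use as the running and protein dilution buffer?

With only one pass, I need to know whether anything in HBS-EP+ could make real operators look blank, or whether this protein needs something the buffer lacks.

Oxidation comes to mind first, since several MarR proteins are switched by cysteine chemistry. This one has no cysteine, so it cannot form disulfides and a reducing agent would serve no purpose. The absence of tryptophan weakens its absorbance at 280 nm, but it has tyrosine, so I can still estimate its concentration, and a hundredfold range will tolerate modest error.

Next I consider the EDTA. It would be a problem on a nickel capture surface, but ReDCaT holds DNA through a biotinylated linker on streptavidin, so the His tag plays no part in capture. Some MarR proteins do need zinc to bind DNA, but those are chiefly regulators of metal homeostasis. Repressors of aromatic breakdown typically bind DNA without a cofactor and let go when an aromatic ligand or its CoA ester arrives. I therefore have no good reason to add metal, and adding a candidate effector would probably weaken the binding I want to see. An effector carried over from E. coli is unlikely to persist in quantity through purification and dilution.

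That leaves salt and stickiness. At 150 mM NaCl, the probe duplexes should be stable at 25 °C and specific binding should be readily detectable. Lower salt would encourage nonspecific binding, while higher salt could hide weak sites. Some background at 1,000 nM is plausible, but the lower concentrations and unrelated probe should expose it, and the surfactant limits adsorption. Reference subtraction handles small refractive index differences from the protein stock.

I see little risk that the default buffer will compromise the screen. I would go ahead with standard HBS-EP+ for both running and protein dilution: 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% surfactant P20, with nothing added.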